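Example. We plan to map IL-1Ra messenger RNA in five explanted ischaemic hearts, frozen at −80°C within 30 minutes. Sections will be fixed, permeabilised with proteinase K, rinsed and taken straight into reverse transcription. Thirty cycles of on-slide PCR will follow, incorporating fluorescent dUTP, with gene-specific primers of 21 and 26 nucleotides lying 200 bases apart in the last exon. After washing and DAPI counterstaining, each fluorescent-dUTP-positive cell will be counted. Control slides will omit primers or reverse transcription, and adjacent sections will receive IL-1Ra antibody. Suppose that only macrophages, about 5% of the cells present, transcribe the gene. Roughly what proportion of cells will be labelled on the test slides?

Your sections go from proteinase K into reverse transcription without DNase, so every nucleus still contains genomic DNA. Both primers lie in one exon, which means the gene gives the same 200-base product as the cDNA. Two gene copies are a small input, but thirty cycles can make them detectable whether or not the cell transcribes them.

Direct incorporation of fluorescent dUTP adds a second, probably larger, problem. The polymerase extends nicks in nuclear DNA without needing your primers, and ischaemia, fixation and heating supply plenty of nicks. Mispriming could add signal, but it isn't needed to swamp a true frequency of 5%.

I would expect most nucleated cells to be labelled, approaching 100% where permeabilisation is good, with mainly nuclear fluorescence in myocytes, fibroblasts and endothelium as well as macrophages. The slides without reverse transcription should look much the same, those without primers will probably also be widely positive, and the antibody should stain far fewer cells. Those controls will expose the artefact but cannot rescue the count. Add a thorough RNase-free DNase digestion before reverse transcription, use primers spanning an exon junction, and require blank nuclei in both controls. Alternatively, use RNA in situ hybridisation with a CD68 co-stain.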